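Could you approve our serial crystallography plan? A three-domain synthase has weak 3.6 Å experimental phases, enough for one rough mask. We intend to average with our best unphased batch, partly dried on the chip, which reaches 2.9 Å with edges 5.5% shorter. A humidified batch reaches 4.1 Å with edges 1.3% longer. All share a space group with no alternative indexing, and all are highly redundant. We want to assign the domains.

Reply: Indexing ambiguity is the customary worry with serial data, but your space group rules it out.

I would look harder at the fact that the step which improves your signal also squeezes your sample. Pooling measurements assumes that they describe the same shape. If a jointed object folds under pressure, overlaying one part misaligns the others, and pooling degrades the picture however precise each measurement is.

Drying has removed about 16% of your cell volume, and one operator would have to carry all three domains into that smaller space. You could end up with broken density and discard usable phases. Domain movement is the probable, unproven explanation for such failures with conventional crystals, so for your chips I can only suspect it.

Change the order. Take the humidified batch as the first partner, because a close cell matters more at this stage than resolution, and a difference of 1–2% can still supply phase information. Build the mask around tentative helices in a density-modified map, give the program only amplitudes and sigmas for the partner, and refine from a near-identity operator. Look for helices joining up and new ones appearing.

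Afterwards, search the 2.9 Å data by molecular replacement with each domain's averaged density separately. That should show whether drying has moved the domains, and it lets you phase the sharp data from their combined placements.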